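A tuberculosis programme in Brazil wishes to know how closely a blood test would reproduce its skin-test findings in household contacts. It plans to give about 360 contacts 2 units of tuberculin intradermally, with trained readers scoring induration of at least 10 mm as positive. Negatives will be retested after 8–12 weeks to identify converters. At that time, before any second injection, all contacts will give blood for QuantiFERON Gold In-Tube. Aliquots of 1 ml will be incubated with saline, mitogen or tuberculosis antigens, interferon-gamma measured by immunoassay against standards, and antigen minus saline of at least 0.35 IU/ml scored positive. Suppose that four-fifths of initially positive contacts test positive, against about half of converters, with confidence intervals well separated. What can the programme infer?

The skin test measures a delayed response to a broad mixture of mycobacterial proteins, while QuantiFERON measures overnight interferon-gamma release to a few antigens absent from BCG. Both turn a continuous immune response into a yes or no, and neither detects infection directly, so comparing them measures agreement.

Some converters may have weak responses just below 0.35 IU/ml, and a lower threshold might narrow the gap. That would matter if the aim were to show that they have no response at all. Here, however, the question is how the blood test would perform in use, and 0.35 is its standard threshold, applied to both groups at the same visit. A contact falling below it in the study would also be reported negative in the clinic, so the disagreement is real for the programme's purposes.

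The figures do not say which test is right in a discordant contact, since converters can include both newly infected people and people whose older sensitivity was boosted, but measuring agreement does not require that. The well-separated intervals make chance an unlikely explanation.

The programme can infer that QuantiFERON at 8–12 weeks reproduces initial skin-test positives fairly well and conversions considerably less well. Used in place of the skin test at that visit, it would classify as negative about one in five initially positive contacts and about one in two converters.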